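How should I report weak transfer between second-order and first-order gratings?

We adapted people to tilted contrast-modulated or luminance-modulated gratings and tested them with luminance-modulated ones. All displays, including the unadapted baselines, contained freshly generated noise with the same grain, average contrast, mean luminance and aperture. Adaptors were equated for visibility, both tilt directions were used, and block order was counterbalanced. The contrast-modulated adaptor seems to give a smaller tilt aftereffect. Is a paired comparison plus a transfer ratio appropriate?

Yes. The time to worry is when changing stimulus class also changes the background, for example when a noisy adaptor precedes a test on smooth gray. The mismatch can then suppress the cross-class aftereffect while sparing the reference. You used noise with the same statistics throughout, and fresh samples count as matching, so the standard analysis applies.

1. For every person and condition, fit P(clockwise) = 1/(1 + exp(−a(x − b))). Here x is test orientation, b is apparent vertical and a is the slope. Plot the fits to confirm that your test angles cover the transition between responses.

2. Subtract baseline b from each adapted b. This removes the person's standing bias in judging vertical.

3. Reverse the sign for counterclockwise adaptors, so that repulsion is always positive, and average the two directions. Each person now has one cross-class and one within-class aftereffect.

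4. Estimate the mean cross-class aftereffect with a confidence interval. This addresses whether there is any transfer, and how much your data could have missed.

5. Take the difference between the two aftereffects within each person and run your paired comparison. Test that difference directly, since one significant effect beside one nonsignificant effect does not show that they differ.

6. Divide the mean cross-class shift by the mean within-class shift, provided the latter is clearly above zero. Obtain an interval by resampling people with their two values kept together. Show the shifts in degrees as well, because a ratio hides their absolute size.

If the cross-class effect is reliably positive but smaller, report partial transfer, which is consistent with some shared orientation processing. If its interval includes zero, say how much transfer remains compatible with the data. In either case, keep the conclusion to the direction you measured, since transfer from luminance modulation to contrast modulation need not be the same.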